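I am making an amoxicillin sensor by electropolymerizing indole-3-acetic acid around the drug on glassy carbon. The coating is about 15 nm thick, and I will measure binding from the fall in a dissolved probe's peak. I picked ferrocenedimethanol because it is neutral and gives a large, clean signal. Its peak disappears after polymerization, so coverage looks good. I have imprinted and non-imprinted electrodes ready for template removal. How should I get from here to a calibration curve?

Switch to ferricyanide before you calibrate. Extraction leaves such a coating thinner and more porous, so ferrocenedimethanol may react almost freely whether or not the sites are filled. Its disappearance before extraction cannot predict this. You need a probe that the emptied film still hinders, which makes ferricyanide's suppressed signal on your anionic polymer useful.

Try extracting for 30 minutes in stirred 0.1 M NaOH. Record the differential pulse peak, I₀, in 10 mM ferricyanide in pH 7.4 phosphate buffer. It should recover substantially but remain clearly below the bare current. Rinse with a fixed volume of water, incubate in stirred, probe-free standard for about 30 minutes, rinse identically and record I.

Plot S = (I₀ − I)/I₀ against log concentration over 10–1000 nM, using a fresh film each time. Calibrate the controls too, since much of the response may be nonspecific, and check blanks, spikes and ampicillin interference.

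The evidence for this ranking is narrow. Confirm it by comparing each probe's S and its margin over the control.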